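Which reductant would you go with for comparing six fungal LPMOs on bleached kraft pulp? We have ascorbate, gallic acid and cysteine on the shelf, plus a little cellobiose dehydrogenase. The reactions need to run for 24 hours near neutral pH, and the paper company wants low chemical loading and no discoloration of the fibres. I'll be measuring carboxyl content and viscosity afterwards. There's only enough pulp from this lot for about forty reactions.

I'd use ascorbate at 1 mM, freshly made. It drives nearly all fungal LPMOs, so it gives a reasonably fair comparison, and it mostly washes out. Its oxidation products can yellow, so wash the pulp thoroughly before drying and check brightness. It may also run out before 24 hours, particularly if free copper is present, so desalt the enzymes after copper loading.

Gallic acid often gives steadier long reactions, but it browns near neutral pH and darkens with iron, making it better when colour doesn't matter. Cysteine is my fallback if ascorbate costs brightness, though it binds copper and performance varies between enzymes. Cellobiose dehydrogenase is attractive for a later low-chemical trial with the winner, but it couples unequally to different LPMOs and generates carboxyl groups itself.

Start with 1 to 2% pulp and 1 µM enzyme in 50 mM MOPS at pH 7, shaken at 30 to 40 °C with plenty of headspace. Phosphate can slow copper reduction and hasten inactivation in some LPMOs. That may matter little in slow reactions like these, but if you'd prefer phosphate, first compare both buffers with each enzyme on spare pulp. Size each reaction for both analyses, usually around 1 g of dry pulp. Pilot on another bleached pulp, checking colour and whether soluble products keep accumulating. If they stall and fresh ascorbate restarts them, split the dose across the day, identically for all six.

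I'd spend eighteen reactions on the enzymes in triplicate and six on each enzyme without reductant. Add triplicates of buffer alone, ascorbate alone and ascorbate with 1 µM copper, since ascorbate and trace metals can lower viscosity without any enzyme. That leaves seven for repeats or trying the winner at 0.25 to 0.5 mM.

Only C1 oxidation produces carboxyls, so a C4 oxidizer can look inactive by that measure while cutting well. Its carbonyls also promote chain cleavage in the alkaline viscosity solvent, which borohydride reduction of that portion beforehand will limit. Keep the supernatants for HPAEC too, because some oxidized material leaves the fibre and the carboxyl gain may be small against the kraft background.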